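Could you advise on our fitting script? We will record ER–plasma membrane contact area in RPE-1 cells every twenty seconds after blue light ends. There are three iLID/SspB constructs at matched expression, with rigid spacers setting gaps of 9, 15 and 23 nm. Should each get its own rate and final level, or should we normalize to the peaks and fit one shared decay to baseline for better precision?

Pooling would assume that a linker's length affects only the size of the response. In a cluster of many links, however, length can also affect how the cluster comes apart, probably by changing how many take part. Dividing by the peak cannot remove that difference. Your shared curve would make the widest tether look more reversible than it is.

Fit them separately. Despite the intuition that short tethers concentrate their partners and hold best, it is the long spacers whose contacts rise sooner, grow larger, fall later and end higher. Use A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. Report ln2/k_off and the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is the area before illumination. Record long enough to see whether each plateau is stable.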